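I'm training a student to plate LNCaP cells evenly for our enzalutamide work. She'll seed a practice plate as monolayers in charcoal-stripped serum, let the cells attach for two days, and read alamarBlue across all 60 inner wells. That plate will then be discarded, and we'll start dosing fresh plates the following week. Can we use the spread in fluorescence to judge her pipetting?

No enzalutamide will have touched the plate you are reading. In androgen-deprived LNCaP monolayers, 48 hours with that drug or abiraterone acetate raises alamarBlue fluorescence without adding cells, so next week's treated plates will need a DNA readout. The practice wells all share the same drug-free medium, and that problem doesn't arise.

Give every well the same dye incubation, stay within the linear range, and subtract a medium-plus-dye blank. Divide the standard deviation by the mean, and look for row or column trends. Go ahead and judge her seeding with alamarBlue.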